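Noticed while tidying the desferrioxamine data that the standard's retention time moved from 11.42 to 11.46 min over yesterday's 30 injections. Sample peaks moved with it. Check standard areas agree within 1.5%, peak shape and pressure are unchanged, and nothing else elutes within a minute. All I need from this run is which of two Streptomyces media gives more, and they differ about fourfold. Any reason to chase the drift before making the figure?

No, go ahead and make the figure. A shift of 0.04 min is about 0.35% over 30 injections, which is ordinary variation from small changes in column temperature or mobile phase. The samples moved with the standard and nothing elutes nearby, so the peak assignment is unaffected, and 1.5% variation in area is negligible beside a fourfold difference.

Plot the concentration for each medium, showing individual culture replicates and the mean. For the methods, it is enough to say that the standard eluted at 11.42 to 11.46 min and check standard areas agreed within 1.5%.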